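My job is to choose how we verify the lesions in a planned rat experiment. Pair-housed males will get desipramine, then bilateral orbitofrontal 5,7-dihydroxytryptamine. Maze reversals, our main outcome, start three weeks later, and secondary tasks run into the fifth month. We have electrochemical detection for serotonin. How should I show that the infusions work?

The experiment long outlasts its decisive stage, and evidence of an early event can clear while one waits. Anaplasma bacteria, for instance, are counted by the compartments they form inside cells, but many compartments empty by the next day, so the count comes out low.

My vanishing evidence is the serotonin deficit, and final brains could make good infusions look like misses. An orbitofrontal loss of about 80% at three weeks can disappear by about three months, whereas a medial prefrontal loss only shrinks. I therefore expect sham levels at the end.

I'll request a separate, identically infused cohort with its own shams for collection on day 21. If our SD is 30 percentage points, four per group gives at least 80% power, and I'll add spares.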